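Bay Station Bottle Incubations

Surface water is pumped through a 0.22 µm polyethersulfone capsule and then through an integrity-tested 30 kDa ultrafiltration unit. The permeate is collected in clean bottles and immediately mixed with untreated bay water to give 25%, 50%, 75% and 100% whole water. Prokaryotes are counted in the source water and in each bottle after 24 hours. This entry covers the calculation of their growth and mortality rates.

The 30 kDa stage is the detail that settles the calculation. Coastal water filtered only to 0.22 µm commonly keeps about a tenth of its prokaryotes (9-15% with polyethersulfone, varying with material). Those cells are smaller than average and taxonomically different from the retained ones, and they would have to be included in starting abundances. An intact ultrafilter has pores far smaller than any cell, so the ordinary calculation applies here.

1. Set N₀ = D × N, where D is the whole-water fraction and N is source abundance, because only the untreated water supplies cells. A 25% bottle from water with 1.2 × 10⁶ cells per mL starts at 3.0 × 10⁵.
2. Add no carryover term, since it would overstate the start and understate growth.
3. Calculate ln(Nₜ/N₀)/t for each bottle, so that different starting densities can be compared.
4. Regress these rates on D, because encounters with consumers scale with it. The intercept estimates growth, and the negative of the slope estimates mortality.
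5. Report mortality as grazing and viral lysis combined, because this permeate dilutes viruses as well as grazers.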